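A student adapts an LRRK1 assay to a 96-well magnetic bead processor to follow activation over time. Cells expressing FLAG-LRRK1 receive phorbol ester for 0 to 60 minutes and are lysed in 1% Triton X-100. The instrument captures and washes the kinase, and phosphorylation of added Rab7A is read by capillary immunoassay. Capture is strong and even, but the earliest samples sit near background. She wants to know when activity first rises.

The amount of LRRK1 captured does not show how much activity survived extraction. Triton lysis gives normal recovery but low activity, whichever instrument handles the beads.

**1. Do the early samples establish a lag?**

They do not, because weakened enzyme could leave both basal activity and an early rise below detection.

**2. What should she change and check?**

She should lyse in 0.3% CHAPS, or the costlier 1% digitonin, and remove Triton from every wash plate. These detergents keep activity closer to that of recombinant LRRK1. Because the effect has had little testing, she should first process matched cells in CHAPS and Triton, with recombinant enzyme as a reference and kinase-inactive enzyme as background. She should compare (phospho-Rab7A / total Rab7A) / LRRK1 signal, then repeat the time course.

**3. Must a companion measurement of cellular phospho-Rab7A also change detergent?**

It can stay in Triton, since that phosphorylation happened before lysis. The milder detergents extract about half as much Rab7A, so raw signals cannot be compared between buffers.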